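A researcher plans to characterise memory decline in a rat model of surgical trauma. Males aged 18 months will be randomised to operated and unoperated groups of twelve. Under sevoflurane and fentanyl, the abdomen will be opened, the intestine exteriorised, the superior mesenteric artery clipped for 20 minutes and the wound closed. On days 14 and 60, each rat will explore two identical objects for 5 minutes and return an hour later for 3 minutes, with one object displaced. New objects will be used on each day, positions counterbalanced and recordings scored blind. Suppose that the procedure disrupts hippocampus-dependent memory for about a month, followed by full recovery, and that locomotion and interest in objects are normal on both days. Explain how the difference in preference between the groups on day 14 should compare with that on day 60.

I first need to know whether this task draws on the faculty that is disrupted. The objects are identical and only the position changes, so a rat must remember the earlier layout to favour the displaced one. Over an hour's delay, that depends on the hippocampus. Each session also requires a fresh memory, so day 14 samples function during the impairment and day 60 samples it about a month after recovery. With locomotion and interest in objects normal, I have no reason to expect unequal exploration to distort the comparison.

I wonder whether the first test could contaminate the second. Controls might remember day 14 better and carry an advantage forward. But that would require a few minutes of unrewarded exploration to guide behaviour 46 days later, with new objects and counterbalanced positions. Some familiarity with the arena may persist, but it won't tell either group which object has moved.

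Ageing gives me a little more pause, since location memory weakens in old rats and these will be about 20 months old at the second test. If controls fell to chance, the groups would converge whether or not the operated rats recovered. That would require their preference to vanish in the six and a half weeks between tests, and a modest decline shared by both groups seems much likelier. The controls' own scores will show whether the task is still working on each day.

I therefore expect a clear group difference on day 14 and approximately none on day 60. On day 14, controls should favour the displaced object, while operated rats should divide their exploration more nearly equally. On day 60, both should favour it to a similar degree. The evidence for recovery would be that narrowing of the gap, tested as a group-by-day interaction, with both groups above chance at the end.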